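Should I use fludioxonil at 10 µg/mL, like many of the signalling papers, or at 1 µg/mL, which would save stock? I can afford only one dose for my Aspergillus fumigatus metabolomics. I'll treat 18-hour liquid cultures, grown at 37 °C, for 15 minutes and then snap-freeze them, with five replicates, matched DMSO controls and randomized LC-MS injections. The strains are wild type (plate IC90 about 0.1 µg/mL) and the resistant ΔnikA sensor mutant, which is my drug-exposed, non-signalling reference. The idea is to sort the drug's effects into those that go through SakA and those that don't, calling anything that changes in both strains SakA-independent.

The two doses are ten and a hundred times the plate IC90. An established mycelium may need more drug than spores on agar, so I can see the attraction of 10 µg/mL. But a dose that suits signalling experiments only has to switch the pathway on convincingly. This design also needs the pathway to stay off in the mutant, and that is a stricter requirement.

The ΔnikA strain was characterized as resistant by its growth, which does not establish that SakA stays silent during the first fifteen minutes. It still has SakA and the upstream kinases, and other stress inputs can reach them. Fludioxonil is lipophilic, and 10 µg/mL exceeds its water solubility of roughly 2 µg/mL, so membrane or other secondary stress is a plausible risk. If that activated SakA without NikA, true SakA-dependent metabolites would change in both strains and be labelled independent. The data would give no warning.

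DMSO controls handle the solvent, randomization handles instrument drift, and five replicates are reasonable for substantial changes. None of these would expose that misclassification. Growth differences caused by the drug hardly matter over fifteen minutes, and comparing each strain with its own control deals with much of the baseline difference.

The lower dose should reduce the chance of bypassing NikA while still comfortably exceeding the inhibitory concentration, although dense mycelium could soak up some drug. Even then, I would describe changes confined to wild type as NikA-dependent, since that sensor can also signal through branches other than SakA.

My choice is 1 µg/mL, with one phospho-SakA blot before paying for the metabolomics, using both strains with drug or DMSO under the exact culture and harvest conditions. If only wild type responds, proceed as planned. If wild type barely responds, raise the dose modestly and use it only if the mutant stays at baseline. If the mutant responds too, it cannot serve as the non-signalling reference, and I would use ΔsakA instead.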